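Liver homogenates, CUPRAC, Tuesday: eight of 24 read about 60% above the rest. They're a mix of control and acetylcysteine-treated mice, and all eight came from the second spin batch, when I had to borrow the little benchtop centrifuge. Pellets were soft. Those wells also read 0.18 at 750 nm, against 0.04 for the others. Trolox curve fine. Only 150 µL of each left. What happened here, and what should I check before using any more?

Those eight are almost certainly turbid from incomplete clearing. The CUPRAC product absorbs very little at 750 nm, so the raised reading there, with soft pellets, points to carried-over debris. Scattering is stronger still at 450 nm, and the debris may also reduce some copper. Acetylcysteine wouldn't follow the spin batch.

Before using any sample, compare the excess A450 in those wells with the 0.14 excess at 750 nm. An excess of similar size or a few times larger fits, especially if the two track well by well. Don't simply subtract A750, as that will undercorrect. Also check the borrowed centrifuge's actual g force and whether it ran warm.

Then respin about 50 µL from two affected samples and one good one at 12,000 to 15,000 g for 15 minutes at 4 °C, avoiding both pellet and fat layer. Assay with a sample blank lacking copper. If A750 falls to about 0.04 and the good sample is unchanged, respin the rest and ideally rerun all 24 together, with matched thawing.

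If cloudiness appears only after adding reagent, protein or lipid is precipitating, so spin the finished reactions before reading. Repeat any protein normalisation on the cleared supernatants too, since debris will have inflated that.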